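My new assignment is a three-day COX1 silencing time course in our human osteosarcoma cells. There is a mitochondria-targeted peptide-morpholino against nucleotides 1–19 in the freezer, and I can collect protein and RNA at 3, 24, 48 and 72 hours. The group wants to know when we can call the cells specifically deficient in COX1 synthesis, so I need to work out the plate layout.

The COX1 band on a labeling gel reflects both how much message is present and how well it is translated. This conjugate can change both. In one human line it blocks synthesis by three hours and rapidly depletes COX1 mRNA, while other mitochondrial messages hold for about two days and sag a little on the third. I should watch for that here, or I might call a specific response toxic.

First, I'll titrate from 2 µM conjugate with 2 µM Endo-Porter. The layout needs three arms at equal Endo-Porter: the blocker, an internal conjugate against 181–199 and peptide alone.

Most importantly, each arm gets paired wells. One is for [35S]methionine labeling under emetine, to establish silencing. The other is for RT-qPCR on DNase-treated RNA, with amplicons away from both binding sites and with nuclear and untargeted mitochondrial references. I'll make the main comparison at 24 hours and won't judge selectivity from the 72-hour sample.

If we want thiamphenicol as a control, I'll first run it with and without blocker. Labs disagree on what ribosome inhibitors do to this mRNA, and steady RNA under the drug wouldn't be enough to call the morpholino's effect an artifact.

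Is this sure to work? No. The dose may need changing, and our cells may not lose the message at all. The comparison detects selective depletion, but it cannot say whether impaired translation or 5′ binding itself is responsible. Fortunately, the group's question doesn't require that answer.

Continued COX1 synthesis will mean retitrating or redesigning. An early fall in untargeted RNAs will send me to toxicity and mitochondrial DNA checks. If only COX1 synthesis falls, I'll proceed. If its mRNA falls selectively as well, I'll still proceed, and describe the depletion without attributing it.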